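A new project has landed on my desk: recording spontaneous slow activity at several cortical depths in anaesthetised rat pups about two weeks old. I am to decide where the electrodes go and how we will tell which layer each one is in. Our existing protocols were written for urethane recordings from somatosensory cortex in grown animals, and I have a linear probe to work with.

The depth at which a slow wave changes sign depends on which synaptic currents dominate. Pups already have roughly adult layer thicknesses, but their middle-layer currents are immature. In hindlimb S1 under urethane at days 14–16, delta therefore reverses gradually around 750–900 µm, in layers IV–V, and is most negative in VI. Our adult landmarks, a reversal near 400 µm and a layer V peak, would be too shallow, especially if I scaled them down.

I will start with targets near 200, 850 and 1,550 µm, then test them in several pups using the full probe and a neck reference. For each contact, measured from the pia, I need the mean squared voltage at 0.5–3 Hz. The trough counts as a reversal if simultaneous waves have opposite signs across it. Its median depth and spread will set my geometry, and marked tracks corrected for shrinkage will supply the layers.

The evidence is narrow, so a different age, area or anaesthetic means mapping again.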